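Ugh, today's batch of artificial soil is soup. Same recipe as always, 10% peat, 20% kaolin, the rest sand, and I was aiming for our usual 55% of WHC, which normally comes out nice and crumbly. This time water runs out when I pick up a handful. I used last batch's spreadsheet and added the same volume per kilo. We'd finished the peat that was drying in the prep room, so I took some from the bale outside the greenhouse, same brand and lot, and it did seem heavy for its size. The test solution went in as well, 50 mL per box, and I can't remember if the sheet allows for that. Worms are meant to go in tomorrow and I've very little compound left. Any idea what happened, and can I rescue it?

The outdoor peat was almost certainly wet, so you added hidden water and too little actual peat, which also lowers the WHC. The test solution may have compounded this: 50 mL on 500 g of dry soil adds ten percentage points of moisture. Check whether the sheet subtracts it from the water.

Don't pour anything off, as compound will go with it. Weigh the boxes now, and dry samples of the bale peat and control soil at 105 °C overnight. That tells you the peat shortfall and the excess water.

If the compound is stable and non-volatile, you can probably rescue it. Spread each box's contents in a tray in the fume hood, controls included, and stir occasionally. Mix in the missing peat, air-dried, then evaporate to the target weight for your usual moisture. A squeezed handful should yield only tiny drops between your fingers. Recheck pH (6.0 ± 0.5), recalculate doses on the true dry mass, and freeze samples for analysis. Delay the worms a day or two if necessary.

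If the compound is volatile or degrades quickly, drying makes the doses unreliable. Instead, mix in dry ingredients to restore the recipe and absorb the excess, accepting lower, recalculated concentrations. If those are too low, remake it with fewer concentrations, checking the undosed soil before committing your remaining compound.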